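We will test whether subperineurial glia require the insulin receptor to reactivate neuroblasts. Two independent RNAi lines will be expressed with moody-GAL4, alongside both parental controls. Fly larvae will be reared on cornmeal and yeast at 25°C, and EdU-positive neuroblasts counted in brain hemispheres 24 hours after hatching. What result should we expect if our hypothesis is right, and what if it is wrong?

**Review:** The assignment to a cell type depends entirely on the customary name of one tool. Expression seldom respects such names across all tissues and stages, and the named cells then receive credit for whatever the others do. In cold-exposed brown fat, for example, the "macrophage" marker F4/80 also labels dendritic cells, which probably account for most of the apparent macrophage division.

Under your conditions, moody-GAL4 labels most subperineurial glia and almost half of the neuropil glia, some 15 additional cells per hemisphere. You should expect fewer EdU-positive neuroblasts if you are right, but could see exactly that if only neuropil glia need the receptor. Neither the second RNAi line nor the parental controls would distinguish these outcomes.

Please add a UAS-histone-RFP cross with Repo staining under identical rearing conditions. Classify all glial nuclei in whole hemispheres independently of the reporter, and tabulate coverage for each subtype. Then repeat the knockdown with a verified GAL80 protecting neuropil glia. A persisting defect would support your hypothesis. Until then, describe any requirement as lying in moody-GAL4-expressing cells, including subperineurial glia and a subset of neuropil glia.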